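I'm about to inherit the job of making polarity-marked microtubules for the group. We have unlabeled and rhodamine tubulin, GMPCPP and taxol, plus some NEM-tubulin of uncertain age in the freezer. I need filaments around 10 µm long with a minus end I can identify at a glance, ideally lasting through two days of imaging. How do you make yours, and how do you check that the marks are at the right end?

I'd grow dim GMPCPP extensions from bright GMPCPP seeds, which should comfortably last two days. For seeds, incubate 20 µM tubulin, about 25% labeled, in BRB80 with 1 mM GMPCPP for 15 to 30 minutes at 37 °C. Pellet, resuspend warm, and shear by pipetting to 1 to 2 µm.

Add a few seeds to prewarmed BRB80 containing 1.5 to 2 µM tubulin (about 5% labeled), roughly 1 µM NEM-tubulin, 0.5 mM GMPCPP and 1 mM DTT. Low tubulin limits new nucleation, while NEM-tubulin blocks minus-end growth. Incubate at 37 °C, checking every 30 minutes until they approach 10 µm, typically one to two hours. Use fewer seeds if they stay short. Pellet gently and resuspend in BRB80 with 10 µM taxol. Store dark at room temperature, never on ice, and use cut tips.

Test the old NEM-tubulin by growing with and without it. Good stock leaves the bright seed at the very end. If both ends extend, make fresh by treating tubulin with 1 mM NEM for 10 minutes on ice, then quenching with 8 mM β-mercaptoethanol.

Verify polarity by gliding on kinesin-1, where the bright minus end should lead. Score 50 to 100 filaments, aiming for at least 90% correct. Recheck on day two, and ignore filaments with multiple or internal marks, since they can anneal during storage.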